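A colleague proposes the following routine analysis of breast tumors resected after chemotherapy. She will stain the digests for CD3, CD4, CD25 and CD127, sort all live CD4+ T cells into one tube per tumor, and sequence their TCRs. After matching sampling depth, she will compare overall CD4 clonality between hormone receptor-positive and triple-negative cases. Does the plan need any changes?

Run it as written. CD25+CD127+ cells need separate handling when a conclusion rests on Treg–Tconv overlap in breast tumors, because they can resemble activated Tregs and share their clones, raising the overlap if labeled conventional. This plan measures the total CD4+ repertoire and assigns no subset labels. Those cells belong in her tube whatever their origin, and each contributes to its clone's frequency in the same way. An extra gate would leave the answer unchanged. She should sequence the single fraction and compare clonality at matched depth.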